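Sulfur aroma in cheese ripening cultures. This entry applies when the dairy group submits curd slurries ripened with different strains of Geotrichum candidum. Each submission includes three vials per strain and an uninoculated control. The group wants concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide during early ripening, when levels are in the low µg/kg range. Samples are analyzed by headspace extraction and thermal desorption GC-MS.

These peaks arise when cultures release methanethiol from methionine and some of it oxidizes to polysulfides. Sampling can alter that picture. Steel-cored probes may lose the thiol and boost polysulfide signals, and a carbon coating is no safeguard against the loss.

1. Condition one thin-film SPME device and one glass-jacketed PDMS stir bar at 230 °C under nitrogen for an hour, or three hours between uses. Together they offer both surface area and capacity.
2. Seal 3 g of slurry with internal standard in a 20 mL vial, fixing both devices in the headspace so that exposure is consistent.
3. Hold at 40 °C for 150 minutes to allow uptake. Omit stirring as an untested precaution against oxidation.
4. Desorb the two in a single tube at 240 °C, splitless, so their catches combine.
5. Validate before comparing strains, because this procedure comes from fruit and results elsewhere are mixed. Compare 60 to 180 minutes, and confirm that a methanethiol-only spike near 10 µg/kg appears without extra polysulfide.
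6. Calibrate in control slurry, since fat and protein affect release.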